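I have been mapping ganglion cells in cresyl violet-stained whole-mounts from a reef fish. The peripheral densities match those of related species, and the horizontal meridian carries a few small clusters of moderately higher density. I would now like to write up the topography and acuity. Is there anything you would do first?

Treat those clusters as a possible preparation artefact. Thick vitreous can persist along the meridian and keep stain from the densest cells, fragmenting a streak and cutting its apparent peak by half or more while sparing the periphery.

Put the slides back under the microscope and compare meridian and margin. Real gaps contain well-stained, scattered cells. If the meridian looks washed out, further counting won't help. Prepare another retina, remove the vitreous completely without scraping the cells, and confirm uniform staining before recounting. Publish the clusters, and an acuity based on them, only if clean, evenly stained retinas reproduce them.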